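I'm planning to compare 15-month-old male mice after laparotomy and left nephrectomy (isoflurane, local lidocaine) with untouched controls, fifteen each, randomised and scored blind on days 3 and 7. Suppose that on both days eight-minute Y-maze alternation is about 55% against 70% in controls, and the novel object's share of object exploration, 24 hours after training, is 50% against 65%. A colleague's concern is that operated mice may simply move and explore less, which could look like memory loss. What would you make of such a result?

I'd read that as impaired memory performance after the operation, in both spatial working memory and object recognition, lasting at least a week. I did wonder about reduced activity, but it is an unlikely explanation for this whole pattern.

What would moving less actually do? Both scores are proportions. Alternation is divided by the opportunities to alternate, so a mouse making 16 entries can score 70% just as one making 32 can. Likewise, a mouse that remembers the familiar object can give the new one 65% of its attention whether it explores for 20 seconds or 40. Moderate slowing mainly makes these scores noisier. Your operated mice have instead fallen to about chance on both, which means their choices have changed.

For inactivity to do that, they would need to make so few entries that the sequence meant little, or inspect the training objects so briefly that they never learned them. I could imagine that in some sore animals on day 2, when training for the first object test takes place. By days 6 and 7, though, mice recovering normally should be walking and investigating reasonably well, and eight minutes is ample time to collect arm choices. If soreness were responsible, I'd expect the gap to narrow as they recovered, and yours is just as large on day 7.

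You will already have arm entries and object exploration times from the scoring, so report those, including training, and apply the usual minimum exploration criteria to both groups. Use fresh objects for the second round.

With fifteen randomised mice per group, blind scoring and typical scatter of roughly ten points, a fifteen-point gap is convincing. Since the controls were untouched, I'd describe it as postoperative cognitive impairment caused by the procedure as a whole, including anaesthesia, laparotomy and nephrectomy.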